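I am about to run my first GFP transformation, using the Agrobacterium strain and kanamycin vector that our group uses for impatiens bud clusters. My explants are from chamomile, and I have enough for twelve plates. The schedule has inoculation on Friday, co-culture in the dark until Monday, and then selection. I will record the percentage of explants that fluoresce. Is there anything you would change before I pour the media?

Keep your schedule. A three-day co-culture falls short when the tissue is Impatiens walleriana bud clusters, which need six or seven days on nearly dry filter paper. Your explants are chamomile, for which about three days is suitable, and sharing a strain and vector is no reason to wait longer and risk overgrowth. Inoculate on Friday and transfer on Monday to your regeneration medium with kanamycin and the usual antibiotic against Agrobacterium. Score all plates at the same interval after inoculation, dividing fluorescent explants by the total inoculated.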